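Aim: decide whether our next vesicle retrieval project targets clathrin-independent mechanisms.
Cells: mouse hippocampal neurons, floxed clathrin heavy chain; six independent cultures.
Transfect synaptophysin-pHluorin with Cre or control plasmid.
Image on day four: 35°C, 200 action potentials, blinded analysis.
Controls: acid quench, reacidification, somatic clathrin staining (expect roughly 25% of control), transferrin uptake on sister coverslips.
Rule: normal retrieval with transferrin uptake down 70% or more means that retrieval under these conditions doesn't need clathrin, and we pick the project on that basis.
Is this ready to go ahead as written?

Once Cre arrives, the gene has to be excised and the message has to decay, and only then does the existing heavy chain begin to run down. By day four the soma holds about a quarter of its usual amount. But the pHluorin molecule I am following sits in a bouton far along the axon, where clathrin arrived by slow transport, is locally concentrated and is reused after every round of uncoating. That pool could lag well behind the soma.

When the 200 action potentials come, the reporter reaches the surface and meets whatever clathrin is in that terminal. After a rest, a modest reserve might be enough to retrieve one train's worth of membrane at normal speed. Meanwhile, the transferrin receptor on the sister coverslip is competing for a depleted supply in the soma and dendrites, where uptake runs continuously. Transferrin uptake could therefore fall by 70% while retrieval stays normal and entirely clathrin dependent, though evidence for that separation is mixed across labs.

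The other ways of being misled worry me less. Acid quench and reacidification controls separate internalisation from the return to low pH, 35°C avoids the distortions of room temperature, and six cultures with blinded analysis deal reasonably with variation and bias. None of these, however, tells me what is left at the synapse, and both measures of depletion come from the wrong compartment. Slowed retrieval would be informative, but normal retrieval, the result that launches the project, would be ambiguous.

I would not go ahead under this rule. First I would stain clathrin in pHluorin-positive boutons at day four and at a later point, around day ten, with enough resolution to exclude neighbouring untransfected cells. I would then image retrieval at the earliest time when bouton clathrin is near background and the neurons still release normally. Normal retrieval there would reasonably support the clathrin-independent project. If boutons keep substantial clathrin for as long as the cells stay healthy, I would treat normal retrieval as inconclusive and not choose the project on it.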